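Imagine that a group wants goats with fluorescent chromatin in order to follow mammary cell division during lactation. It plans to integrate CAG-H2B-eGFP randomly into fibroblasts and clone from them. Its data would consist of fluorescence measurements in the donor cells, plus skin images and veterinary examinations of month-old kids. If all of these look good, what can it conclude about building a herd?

Begin with how a healthy reading arises. A kid examined at age t appears well either because it will never develop disease or because onset comes after t. For a project needing animals at a later age T, it follows that:

P(healthy through T) = P(healthy through t) × P(healthy through T, given healthy through t).

The examinations estimate only the first factor, and fluorescence establishes only labeling. Nothing collected measures the second factor.

That factor cannot be assumed to equal one. Pigs carrying randomly integrated CAG-H2B-eGFP with matrix attachment regions and PGK-puro can pass early checks, then develop disabling neurological disease at three to five months, possibly from excess fusion protein. In goats this is a risk, with neither occurrence nor timing established.

Since late failure is costly, start with a targeted single copy giving just enough signal. In pigs, IRES-H2B-eGFP in one ACTB allele's 3′ untranslated region gives fertile animals without the disease, and cultured cells that image well at about half the brightness. Goats need their own check of signal and health.

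Finally, only time supplies the missing factor. The group should try the targeted design and follow founders into adulthood before building its herd.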